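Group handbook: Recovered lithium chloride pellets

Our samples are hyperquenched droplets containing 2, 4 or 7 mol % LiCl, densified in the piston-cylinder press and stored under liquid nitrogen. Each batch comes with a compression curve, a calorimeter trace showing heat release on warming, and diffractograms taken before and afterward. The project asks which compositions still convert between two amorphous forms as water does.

1. Add pure water and a concentrated reference. You need both, because mere relaxation can reproduce water's compression step, exotherm and halo shift.
2. Warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. This exposes the dense state's glass transition.
3. Heat at 30 K/min just beyond the first exotherm without crystallizing, anneal at 128 K for 30 minutes, cool, and reheat. Annealing reveals the faint low-density transition.
4. Give the first heating the most weight. Polyamorphic pellets have their own transition near 120 K, whereas relaxing pellets share the concentrated reference's large step near 140 K on both heatings. The second heating cannot decide, since some polyamorphic preparations also show that step.
5. Record diffraction every 2 K to distinguish coexisting halos from relaxation's gradual slide. Overlap can disguise a jump, so demand agreement with step 4.
6. Locate the composition where the lower transition disappears. Expect roughly 5 mol % for this route, but verify it, because evidence is thin and groups disagree.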